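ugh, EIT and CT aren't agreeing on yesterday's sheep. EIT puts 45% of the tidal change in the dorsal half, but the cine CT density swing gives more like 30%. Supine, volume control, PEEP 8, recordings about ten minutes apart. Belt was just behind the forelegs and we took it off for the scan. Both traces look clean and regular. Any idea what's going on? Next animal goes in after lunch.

Most likely you're comparing different things. EIT samples a thick lens of chest, while HU swing in a thin slice isn't ventilation, and "dorsal half" may differ too.

- Match the dividing line first, using mid-chest height in both, since halving the lung outline can shift the split considerably.
- Recalculate CT as change in gas volume per half, summing voxel volume times -HU/1000 with fresh lung outlines at each phase.
- Check that the slice was at belt level and clear of the diaphragm.

After lunch, mark the belt level, take whole-lung inspiratory and expiratory scans, and analyse about 10 cm around it. Record EIT before and after without repositioning, to catch drift from collapse or rumen bloat. If only the thick slab agrees, it was sampling.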